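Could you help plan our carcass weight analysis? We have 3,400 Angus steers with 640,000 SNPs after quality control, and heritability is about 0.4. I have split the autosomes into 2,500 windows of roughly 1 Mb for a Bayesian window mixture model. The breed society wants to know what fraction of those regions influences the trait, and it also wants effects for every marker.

Most people would put a uniform prior on that fraction, P, and fit everything at once. With almost 190 SNPs per steer, a shared effect variance can drive P towards one, even in chains that agree. Separate window variances leave it stuck where it began. I suggest this plan.

1. Keep roughly 50,000 markers, spread evenly, for a shared-variance pilot.
2. Set SNP inclusion within active windows to min(1, k/m), with m markers per window and k = 10. Give the variance a prior mean of Va/(H × P₀ × 2,500 × k), using additive variance Va, mean heterozygosity H and starting proportion P₀.
3. Run from 0.04 and 0.4, sampling P from Beta(1 + w, 2,501 − w), where w counts active windows. Require agreement well below one.
4. Confirm recovery of a known P simulated on your steers' genotypes, because performance on real traits is unverified.
5. Lock P at the pilot mean, restore all markers, and recompute the variance prior with k = 2.
6. Rerun at both credible limits to assess sensitivity.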